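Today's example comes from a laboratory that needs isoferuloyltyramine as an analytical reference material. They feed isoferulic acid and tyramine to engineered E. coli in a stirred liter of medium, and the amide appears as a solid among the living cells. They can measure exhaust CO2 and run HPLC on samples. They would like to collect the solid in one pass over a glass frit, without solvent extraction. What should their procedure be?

The most important decision is to let the product nucleate by itself. You learned in chemistry to add seeds, keep supersaturation low and grow large crystals. With the close relative feruloyltyramine, seeding does remove the overshoot, but the broth becomes harder to filter. Respiration still dips, although it recovers more readily, and the titer is no higher. Perhaps growth gets spread over many small particles, but that is unconfirmed.

Here are the steps, with feruloyltyramine settings as our starting point.

First, express the enzymes in defined salts medium at pH 7, with cells at an OD600 of 50–75. Feed the acid at about 5 mM/h with 10% excess tyramine at 22–28 °C.

Second, allow dissolved product to rise to several times its solubility. It will fall when precipitation begins.

Third, follow the carbon transfer rate. Be prepared for it to halve and recover within about five hours. If it stays down while substrate accumulates, metabolism is failing. Early on, that calls for a slower feed. Late in the run, it calls for harvest.

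Fourth, assay the supernatant, and assay whole broth after dissolving its solids in pH 11 buffer. Total minus dissolved gives you precipitated product.

Fifth, vacuum-filter the fresh broth through 16–40 µm sintered glass. More than two days in the refrigerator makes filtration much worse.

Sixth, wash once or twice with 30–50 mL of 2% HCl and dry. Check filtrate loss, and check purity by mass as well as peak area.

The case against seeding rests on little evidence. If unseeded runs fail, you may try smaller doses, sieved seeds or later addition, comparing filtration time and recovery with an unseeded control. Test every new product, too. Isoferuloyltyramine filters well, but coumaroyltyramine and caffeoyltyramine can clog the frit even unseeded, and making the latter can suppress respiration for good.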